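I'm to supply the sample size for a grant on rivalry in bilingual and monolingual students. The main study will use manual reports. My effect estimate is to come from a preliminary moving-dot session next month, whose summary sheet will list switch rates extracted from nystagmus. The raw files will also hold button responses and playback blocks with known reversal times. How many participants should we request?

Ordinarily I'd feed the sheet's mean difference and standard deviation into a power formula, but both could be distorted. At least one nystagmus detector overstates slow rates and understates fast ones while correlating well with references. Since gap and spread can both shrink, I can't even assume the resulting sample size is conservative.

First I'll plot extracted rates against button rates and playback rates, with an equality line, making sure both language groups cover slow through fast. I'll compare their slopes, offsets, hits, false detections, blinks and missing samples.

Agreement would leave no sign of compression. A single flattened line for both groups, against each reference, would make the gap in switches per minute a probable underestimate. Different or undetermined errors could mean I'm budgeting for an exaggerated or nonexistent effect. Dividing by the fitted slope isn't a dependable repair.

For 80% power at two-sided 5%, I need roughly 16 × (SD/difference)² people per group. Because the main study uses reports, I'll take both inputs from the button data, allow for their uncertainty, and show the raw eye-derived rates alongside.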